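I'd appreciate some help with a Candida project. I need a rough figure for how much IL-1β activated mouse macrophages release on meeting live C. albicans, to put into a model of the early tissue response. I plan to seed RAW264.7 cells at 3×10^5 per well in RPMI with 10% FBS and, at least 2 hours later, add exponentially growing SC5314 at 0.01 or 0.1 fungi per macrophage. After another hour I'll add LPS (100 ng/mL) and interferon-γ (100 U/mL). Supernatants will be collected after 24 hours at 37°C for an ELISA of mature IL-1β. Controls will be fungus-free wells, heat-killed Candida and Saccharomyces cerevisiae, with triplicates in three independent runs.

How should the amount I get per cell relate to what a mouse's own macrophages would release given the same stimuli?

Your estimate depends on RAW264.7 cells handling IL-1β as a mouse's macrophages do, and release takes two steps. LPS and fungal recognition first induce pro-IL-1β. Live Candida, particularly as it forms hyphae, then activates the NLRP3 inflammasome, which uses the adaptor ASC to activate caspase-1 and cleave the precursor. RAW264.7 cells do not express ASC. They still recognise fungi, make precursor and produce TNF and nitric oxide, so they will look well activated, but the main route to mature IL-1β is broken. Other proteases may process a little, though nowhere near enough to make this a small correction.

Your controls would not expose the defect, because they all use the same cells. Heat-killed Candida and Saccharomyces are expected to give little release anyway, and subtracting them cannot restore a missing response.

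The ELISA could also give you a believable but misleading number. Over 24 hours, even these small inocula can grow into abundant hyphae and rupture macrophages, spilling pro-IL-1β. Many kits detect the precursor to some extent. With so little true processing, it could account for most of the signal, and it would appear specific to live Candida.

Expect mature IL-1β per cell to be far below what primary macrophages would release, probably near the detection limit, with no dependable factor for scaling it up. I would use primary mouse macrophages, either bone-marrow-derived or, preferably, from the tissue you are modelling. Include LPS followed by nigericin as a positive control, confirm the 17 kDa form by supernatant western blot, and measure cell death. Since your model concerns the early response, also sample at roughly 4 to 8 hours, before fungal overgrowth makes a per-cell figure hard to interpret.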